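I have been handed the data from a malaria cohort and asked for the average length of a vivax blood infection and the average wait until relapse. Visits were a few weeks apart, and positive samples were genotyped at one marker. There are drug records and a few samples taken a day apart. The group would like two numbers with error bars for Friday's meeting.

My instinct is to fit the histories and assume I could be wrong either way. But a matching genotype could mean persistence or relapse, and these models tend to carve long infections into short relapsing ones. Both of my numbers will probably be low, however small the error bars.

I'll fit acquisition, detection, relapse, liver clearance and Weibull durations by MCMC, allowing for drugs and taking the detection prior from the day-apart pairs.

Most of my time should go into simulating our visit schedule with known durations, some several times my estimate, while varying shape, detectability and relapse rate. I'll refit under identical priors and see which truths give answers like mine. I need this because the evidence covers only one model family and supplies no correction factor. I'll also inspect positive runs, remove relapses from the model, and try half the visits.

Unless long durations survive that test, Friday's slide will call both numbers probable lower bounds. It will say that mean detectable duration could be far beyond my upper credible limit.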